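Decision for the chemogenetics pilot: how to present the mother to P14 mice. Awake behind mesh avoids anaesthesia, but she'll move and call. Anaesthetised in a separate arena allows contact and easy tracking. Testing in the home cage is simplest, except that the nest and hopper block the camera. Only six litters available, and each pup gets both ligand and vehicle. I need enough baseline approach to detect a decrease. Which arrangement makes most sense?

I'd use the anaesthetised mother in a separate arena, with home-cage bedding mixed into the floor. Contact favours strong baseline approach, and she can't respond differently to treated pups.

1. Evenly spread 30 cc of the litter's soiled bedding mixed with 100 cc of clean corncob, renewed every trial. On clean bedding alone, pups may freeze even with her present.
2. Keep the arena around 28 to 30°C, warm the dam, and start pups 10 to 15 cm away. Score latency and contact time over five minutes.
3. Counterbalance ligand and vehicle within litters across P14 and P15, noting eye opening.
4. Measure movement too, and include receptor-negative pups given ligand, so sedation isn't mistaken for reduced approach.

Check vehicle performance in the first litter, aiming for about 80% arriving. If pups freeze, revisit the bedding. If they're just slow, shorten the distance before running the rest. If anaesthetising the dam twice isn't acceptable, use mesh with the same bedding and score time near her.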